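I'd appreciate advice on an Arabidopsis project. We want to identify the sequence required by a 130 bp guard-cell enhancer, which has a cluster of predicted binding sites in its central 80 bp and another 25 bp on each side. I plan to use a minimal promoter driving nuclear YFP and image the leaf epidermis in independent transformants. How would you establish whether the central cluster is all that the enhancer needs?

Most people would clone the cluster alone and accept fluorescent guard cells as the answer. That reasoning fails for the C. elegans twk-16 enhancer, whose core gives dim, widespread labeling even though length-matched flank substitutions abolish expression. Whether plant enhancers do this needs checking.

Alongside the intact element and cluster, test three 130 bp versions with either or both 25 bp sides replaced. Across several lines each, score guard cells separately from other cells. If the cluster is active but a substitution fails, retain the sides and dissect the full element.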